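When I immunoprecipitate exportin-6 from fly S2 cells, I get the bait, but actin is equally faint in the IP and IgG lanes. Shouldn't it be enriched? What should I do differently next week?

Only if RanGTP is present. Exportin-6 binds profilin-actin together with RanGTP, which is quickly hydrolysed in an ordinary lysate. Your faint bands are probably just background, since actin sticks to most beads.

1. Add GTP-loaded RanQ69L at about 2 to 5 µM at lysis. Human Ran should work, but GTP alone won't.

2. Lyse in 50 mM Tris pH 7.5, 50 to 75 mM NaCl, 5 mM MgCl2 and 0.1% NP-40, with DTT and EDTA-free protease inhibitors. Spin hard and preclear on beads to reduce actin background.

3. Split one lysate into exportin-6 and IgG IPs, each with and without Ran. Bind for an hour in the cold, wash quickly three times and move the beads to a fresh tube before eluting.

4. Blot for Ran and profilin (Chickadee) as well as actin. Profilin is likely to be the cleaner readout, and a light-chain-specific secondary keeps heavy chain from obscuring actin.

All three rising only in the exportin IP with Ran is your answer. If Ran doesn't come down, check its GTP loading, then try tagged exportin-6 in case your antibody blocks binding. If Ran binds without actin, supplement with profilin. The fallback is passing extract over immobilised recombinant exportin-6, again with and without RanQ69L.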